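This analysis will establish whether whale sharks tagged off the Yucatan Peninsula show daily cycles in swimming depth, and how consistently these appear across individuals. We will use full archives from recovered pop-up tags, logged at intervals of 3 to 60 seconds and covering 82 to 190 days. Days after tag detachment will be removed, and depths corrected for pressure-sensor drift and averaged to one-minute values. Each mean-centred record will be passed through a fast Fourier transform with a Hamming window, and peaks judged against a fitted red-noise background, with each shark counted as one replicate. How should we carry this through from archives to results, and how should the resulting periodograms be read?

The sampling comfortably brackets a daily rhythm. Records of 82 to 190 days give roughly 118,000 to 274,000 one-minute values, a Nyquist frequency of 720 cycles per day, and frequency spacing of about 0.012 to 0.005 cycles per day. Averaging barely attenuates a 24-hour signal, and residual sensor drift is far slower.

The Hamming window could be suspected of creating or moving peaks. However, it only broadens a peak to about two bins on either side, at most roughly 35 minutes around a 24-hour period, and its sidelobes carry less than about one ten-thousandth of the peak power. It cannot manufacture a daily line from a smooth background. It does downweight the ends of each record.

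Changing behaviour matters more. Sharks may alternate between deeper days and deeper nights, weakening or splitting the peak, while occasional very deep dives raise the background. Erasing a rhythm sustained over dozens of cycles would require nearly balanced reversals or very large background variance, so this mainly qualifies the reading of weak peaks.

The plan can proceed as written. After trimming, drift correction and averaging, confirm a regular time grid, interpolate only short gaps, then centre, window and transform. Normalise for record length and window power, fit the red-noise background over a band surrounding the daily frequency, and test at the prespecified one cycle per day. Report how many sharks exceed the threshold and each animal's share of variance in a common daily band.

A peak at one cycle per day indicates a daily depth cycle. Peaks at two and three usually reflect its non-sinusoidal shape, while a lunar tide would fall at a resolvable 1.93. Power does not show direction or persistence, so use depth by local solar hour and a sliding-window spectrum to establish when each shark is deeper and whether that pattern holds throughout deployment.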